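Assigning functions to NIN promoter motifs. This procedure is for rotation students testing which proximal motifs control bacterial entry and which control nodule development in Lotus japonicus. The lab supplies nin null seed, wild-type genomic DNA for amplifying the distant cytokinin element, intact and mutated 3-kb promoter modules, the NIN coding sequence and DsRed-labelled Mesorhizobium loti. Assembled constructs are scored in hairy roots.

1. Amplify about 5 kb, keeping roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. A 1-kb piece rescues weakly and makes the Cyclops-binding element look essential for nodule formation, which the longer piece supports without it.
2. Check the intact construct against wild type for each process, because 5 kb is no proven optimum and plentiful threads can mask poor nodulation.
3. Test mutations on this backbone, counting uninfected nodules too, since they reveal organogenesis alone.
4. If both processes fail, retest with longer flanks, because the backbone may be limiting.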